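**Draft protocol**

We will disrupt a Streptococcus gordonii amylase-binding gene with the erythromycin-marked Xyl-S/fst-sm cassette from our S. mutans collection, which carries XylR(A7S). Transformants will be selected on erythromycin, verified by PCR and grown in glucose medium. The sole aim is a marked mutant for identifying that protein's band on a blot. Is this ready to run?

**Comments**

An inducible toxin is crossing species here, and its selectivity may not travel with it. Although A7S and A7T work equally in S. mutans, only A7T counterselects usefully in S. gordonii. For markerless replacement, you would need to confirm the allele and compare variants at this locus.

However, that failure matters only when xylose must eliminate cassette-bearing cells. You are keeping the cassette, and the gene is disrupted whether or not the toxin can be induced. Go ahead.

1. Select transformants on erythromycin alongside a no-DNA control.
2. Verify both junctions and loss of the intact gene.
3. Blot mutant and parent together, with equal loading.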